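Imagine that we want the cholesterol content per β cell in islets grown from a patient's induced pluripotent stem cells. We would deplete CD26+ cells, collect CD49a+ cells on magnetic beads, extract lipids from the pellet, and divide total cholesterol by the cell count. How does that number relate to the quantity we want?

An extract sums its cells, so the measured average equals each cell type's share times its content, added together. The δ term vanishes only if that share or content does. In one human embryonic line and protocol, this sort can leave about a sixth δ cells. Findings vary among laboratories, so this patient line needs its own count. Insulin with glucagon or SLC18A1 cannot identify them. Therefore, stain for insulin, somatostatin and DNA, and score several hundred nuclei:

δ share = somatostatin-only cells ÷ all nuclei.

If that share could shift your answer, report it and give cholesterol per cell of a β-enriched fraction.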